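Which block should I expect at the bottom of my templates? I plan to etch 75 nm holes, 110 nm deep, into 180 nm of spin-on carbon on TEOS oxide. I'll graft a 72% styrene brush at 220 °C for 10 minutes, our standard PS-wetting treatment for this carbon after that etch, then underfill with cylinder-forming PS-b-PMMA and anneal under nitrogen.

Expecting one coating to control every face of a cavity can be risky. When the faces are different substances, they may favor different blocks, and the bottom can grow layers of its own. With holes that reach TEOS, this brush leaves the floor PMMA-wetting inside PS-wetting walls. PMMA coats the oxide, and its attached PS forms a thick plug under the cylinder.

That requires exposed oxide, and your holes stop 70 nm above it. Floor and walls are the same etched carbon with the same treatment, so expect PS against both. There is no PMMA-attracting floor to build that plug, and simulations suggest little or no residue over a PS-wetting one. Go ahead with your standard brush and anneal, treating the whole cavity as PS-wetting.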